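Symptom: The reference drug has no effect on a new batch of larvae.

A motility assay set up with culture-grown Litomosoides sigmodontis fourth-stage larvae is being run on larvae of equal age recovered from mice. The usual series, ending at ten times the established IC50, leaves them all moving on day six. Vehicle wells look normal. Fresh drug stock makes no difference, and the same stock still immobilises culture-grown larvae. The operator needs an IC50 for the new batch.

Likely cause: The series may end before the response begins. Larvae can stay mobile in culture while developing poorly, which probably makes them easier to paralyse. For heartworm and moxidectin, allow for a gap of a hundredfold or more. Support for that figure is limited, and the gap in Litomosoides needs its own measurement.

Remedy: Rebuild the series at 1, 10, 30, 100, 300 and 1,000 times the established IC50. Before committing larvae, inspect the strongest solutions in complete medium and discard any with precipitate. Give control wells the highest solvent percentage used, and record doses as nominal.

Assay both kinds of larvae together, retaining the lower doses for those from culture. Shorter bodies and incomplete moults in the cultured group would support a developmental explanation.

Fit percentage immotile = bottom + (top − bottom) × C/(IC50 + C), with C as concentration. Quote a value only when observations straddle 50%, and mark it approximate if the curve has no upper plateau. If immobility stays under half, give the highest usable dose as a lower bound. Do not label the batch resistant on this result.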